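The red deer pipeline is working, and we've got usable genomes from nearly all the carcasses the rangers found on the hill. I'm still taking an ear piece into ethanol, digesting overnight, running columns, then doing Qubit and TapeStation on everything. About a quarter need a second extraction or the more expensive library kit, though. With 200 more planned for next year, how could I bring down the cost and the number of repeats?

I'd sort carcasses by condition before extraction, since decay probably drives most of your repeats. Compare this year's results with time since death, season and ranger, then use a simple three-point freshness score to send each sample down the right route first time.

Give rangers prefilled tubes and ask for two thin, 3 to 5 mm pieces from the drier, cleaner ear in ten volumes of 95% ethanol, changed after a day or two. Thick pieces keep rotting inside. For badly decayed animals, petrous bone often works better, though the extra labour only pays for valuable individuals.

In the lab, keep Qubit for everything, but use an agarose gel for routine checks and reserve the TapeStation for borderline samples. Re-extract when DNA is scarce but intact. If it's fragmented, go straight to the expensive kit, because the same ear will usually give the same result.

At 200 samples, plate-format columns or magnetic beads should save time, and half-volume library reactions can save more money. Test either change on a dozen of this year's samples, including poor ones, before switching.

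Sequencing is probably your largest bill, so run a shallow pool first and drop or rebalance libraries with little deer DNA before paying for depth.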